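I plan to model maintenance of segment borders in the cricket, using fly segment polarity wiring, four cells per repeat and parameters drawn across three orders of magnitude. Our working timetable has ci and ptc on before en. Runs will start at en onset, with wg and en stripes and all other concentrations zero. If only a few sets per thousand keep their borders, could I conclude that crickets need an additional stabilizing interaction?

Your timetable has part of the network running before the simulation begins, yet your concentrations say that it has never run. Where several stable outcomes are possible, such a mismatch matters well beyond the first few minutes. The model can slide into a wrong outcome while filling in what was left out, even though the right one would have been stable.

With this wiring, the danger is that WG turns on en in extra cells before the ci product CN is plentiful enough to stop it. A poor score would then mix sets that can't hold a border with sets that never got the chance, and you might propose a new interaction to repair an artifact. For the cricket, that remains a suspicion until you compare starts.

In the fly model, beginning with no ci, ptc or their proteins reduces success by a factor of about six, so remove that handicap before adding any links. Separately for each draw, use a root finder with several guesses to obtain the steady state of ci, CI, CN, ptc and PTC in an isolated cell without EN or HH. Start every cell outside the en stripe at those levels, keeping your stripes as planned. Run the same draws both ways and report both fractions, counting each rescued set as one that holds borders with the existing wiring.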